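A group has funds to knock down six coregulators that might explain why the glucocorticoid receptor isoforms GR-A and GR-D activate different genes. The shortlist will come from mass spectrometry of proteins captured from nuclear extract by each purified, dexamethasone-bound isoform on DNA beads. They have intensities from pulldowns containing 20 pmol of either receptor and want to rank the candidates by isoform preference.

The ranking depends on how input becomes signal. Suppose pre-bound receptor redistributes during extract incubation, leaving concentration B on DNA and F in solution. For a scarce coactivator with total concentration C and dissociation constant K, competition gives:

Captured coactivator = C × B / (K + B + F).

Capture therefore falls whenever K + F grows proportionally faster than B. Nothing here requires full DNA occupancy or carryover of unbound receptor. This mechanism is untested, and how often recovery declines is unknown, so measure the curves.

Because isoforms with similar DNA binding can peak several-fold apart, a ratio at 20 pmol may compare one's peak with the other's downslope. Dividing by B leaves F in the expression, so normalization cannot rescue the ranking.

It follows that each input must be chosen from recruitment itself. Run complete pulldowns under fixed conditions, using twofold receptor steps and a blank without receptor. Select each isoform's smallest dose giving near-maximal, blank-subtracted recovery of an established shared coactivator, such as SRC-2, and verify with another. Repeat the mass spectrometry there in three independent pulldowns. Shortlist preferences that persist at adjacent doses.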